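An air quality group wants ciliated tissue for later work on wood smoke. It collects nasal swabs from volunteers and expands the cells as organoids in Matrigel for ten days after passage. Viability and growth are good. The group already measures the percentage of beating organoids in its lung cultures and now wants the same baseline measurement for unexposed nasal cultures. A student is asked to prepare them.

Question 1. Why might moving straight to differentiation medium give a misleadingly low baseline?

Answer. Lung organoids expand with an open center, but nasal ones are usually solid. Because cilia develop on the inner surface, they probably lack room, and even healthy cells may show little beating.

Question 2. What should the student do instead?

Answer. She should open the lumens first, using four days of Advanced DMEM/F-12 whose only additions are 1% each of penicillin/streptomycin, HEPES and GlutaMAX stocks, with fresh medium on day 2. After confirming that lumens are more frequent and bigger on day 4, she should feed complete PneumaCult-ALI (with supplements, heparin and hydrocortisone) plus 10 µM DAPT every other day. Dense beating should follow on days 10–14.

Question 3. How can she tell whether the added step helped?

Answer. The evidence is limited and varies between laboratories, so she should split each donor's culture into pretreated and directly switched wells. She should compare the percentage of all organoids beating at about 400× and confirm cilia by staining acetylated tubulin.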